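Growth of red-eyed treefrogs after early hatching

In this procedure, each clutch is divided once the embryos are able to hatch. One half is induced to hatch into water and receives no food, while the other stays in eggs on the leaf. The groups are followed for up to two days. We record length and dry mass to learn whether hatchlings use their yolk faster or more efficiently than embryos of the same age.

Most people would first weigh both groups at the end and put any difference down to yolk. However, hatchlings may swallow microbes and debris in apparently clean water, so the gut inspection in step 2 matters most.

1. Sample every clutch at division, then both halves together, for example at 6, 12, 24 and 48 hours. Early samples are essential because larvae can lose all visible yolk and fill their guts within two days.

2. Photograph every animal belly-up under the dissecting microscope, opening the body wall if it blocks the view. Score yolk, foreign contents and feces separately, because rapid yolk use and ingestion can coincide. Unhatched siblings show how a gut looks without access to the water.

3. Identify the first age with signs of ingestion, and confine conclusions about yolk conversion to earlier ages. Later animals may contain tissue made from food, which no gut cleaning removes.

4. If that window is too short, rerun with rinsed hatchlings, filtered water and frequent fresh containers. Repeat the inspection, since these measures do not guarantee fasting.

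5. Separate tissue from yolk, dry both, and calculate efficiency as tissue gained divided by yolk lost for each clutch and treatment. Keep other gut contents out of both fractions. Yolk can sit inside the coils, where it is easily weighed with debris.

6. Compare when the size advantage and the foreign material first appear. An advantage that comes first cannot be explained by later meals. If it comes only afterward, or the guts cannot be read, report greater growth in water and list yolk use and incidental feeding as candidate causes.

These are reasoned precautions based on qualitative evidence from a single species. Finding material in a gut does not prove that it caused extra growth.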